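Dear student,

A behavioural pharmacologist would naturally expect a nursing mouse to bury marbles roughly as other mice do. With her pups beside her, she buries hardly any. A drug meant to reduce burying then appears useless, because the experiment counted on a baseline that she never had.

Someone accustomed to human serum would likewise expect the transporter ABCA1 to carry much of the cholesterol that stimulated macrophages release. With mouse serum its share is small, perhaps for lack of the right acceptor particle. Both people have let a well-known population set their expectations for a different one.

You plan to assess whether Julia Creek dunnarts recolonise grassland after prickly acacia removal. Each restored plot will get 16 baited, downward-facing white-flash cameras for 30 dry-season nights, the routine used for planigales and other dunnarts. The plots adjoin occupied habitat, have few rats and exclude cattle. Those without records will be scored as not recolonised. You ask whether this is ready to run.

Your routine was also shaped by other populations. The relatives are your ordinary mice and your human serum. If your animal visits cameras less than they do, successful and failed plots will both score near zero, much like the treated and untreated mothers. You could end up dismissing restoration that worked.

I would hold off. These cameras can collect plenty of other small mammals while detecting resident Julia Creek dunnarts about a tenth as often per night as box traps. Not every team finds this, so alternate both methods in the occupied habitat next door, removing camera bait during trapping. Set your effort from the dunnart's rates there. For now, budget about 900 box-trap-nights per plot, split between sessions, and score any blank with a low detection probability as inconclusive.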